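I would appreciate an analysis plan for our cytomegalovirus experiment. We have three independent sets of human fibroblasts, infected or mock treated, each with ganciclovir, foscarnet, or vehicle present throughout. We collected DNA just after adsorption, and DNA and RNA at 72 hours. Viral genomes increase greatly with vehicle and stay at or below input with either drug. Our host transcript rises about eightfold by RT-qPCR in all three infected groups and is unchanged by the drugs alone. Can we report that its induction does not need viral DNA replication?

This pattern arises when something that precedes genome copying, such as entry or expression from incoming genomes, is enough to trigger a host response. Polymerase inhibitors leave those events in place, so the response continues.

These experiments become ambiguous when the drugs eliminate the response. Blocking replication also lowers total viral RNA, and separating those effects takes a nonreplicating mutant that still transcribes strongly, together with sequencing normalized to spike-ins. Your transcript rises fully under both drugs, so you have no such loss to explain. The standard analysis will answer your question.

1. Document the block. Normalize viral DNA to a single-copy host gene, then divide each 72-hour value by its matching value after adsorption. Show these ratios for vehicle and both drugs.

2. Check the RT-qPCR as you normally would. Confirm that the reference transcripts are stable across infection and treatment, that primer efficiencies are similar and close to 100%, and that controls without reverse transcriptase are clean.

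3. For each sample, subtract the reference Ct from the target Ct to obtain ΔCt. Subtract the ΔCt of the mock sample with the same treatment, from the same set, to obtain ΔΔCt. Fold induction is 2 raised to the power of −ΔΔCt.

4. Treat the three independent sets as your replicates. Calculate means and confidence intervals on the ΔΔCt scale, and compare each infected group with its own mock. Your claim rests on clear induction under the drugs, so show that directly.

5. Plot the individual induction values beside the genome ratios, allowing readers to see the response and the block together.

You can then report that induction at 72 hours does not require viral genome amplification in these fibroblasts. Identifying the earlier event that triggers it would be a separate project, and this conclusion needs no additional viruses.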